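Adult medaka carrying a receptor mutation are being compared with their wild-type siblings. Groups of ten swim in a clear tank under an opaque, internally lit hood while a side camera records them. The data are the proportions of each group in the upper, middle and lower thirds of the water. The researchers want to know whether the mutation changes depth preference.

Depth reflects both the fish and its surroundings. Write mean bottom occupancy as

p = b + gM + sE + kME,

where M is 1 for mutants, E is 1 for a tank exposed to the room, and each is otherwise 0.

Under the hood, the genotype difference is D(enclosed) = g. In the open, D(exposed) = g + k. A mutant's extra reaction to exposure, k, therefore never enters hooded data, however large it is. Moving only wild types measures s, which can be zero whatever k is. Controls thus cannot validate either setting.

Finding k requires all four combinations. Film fresh shoals of each genotype both hooded and uncovered in the middle of the room, matching tank, water depth and brightness. With shoals as replicates, estimate k = D(exposed) − D(enclosed). Repeat for top occupancy, since enclosure can also reveal surface-dwelling. A negative requires both D intervals to exclude a meaningful effect.

The concern rests on limited zebrafish evidence. Whether medaka share it is unknown, and estimating k is how to check.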